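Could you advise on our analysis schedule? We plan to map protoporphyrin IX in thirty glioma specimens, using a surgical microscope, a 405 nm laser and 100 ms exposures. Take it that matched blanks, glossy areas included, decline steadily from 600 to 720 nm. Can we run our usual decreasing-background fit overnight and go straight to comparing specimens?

Your fit prescribes a shape, and a wrong prescription gets paid for in the estimated amounts. Flavin radicals, for example, are undercounted when a binding partner dims them but the reference spectra stay fixed.

For that to happen here, the real background would have to break your rule. It can under a filtered white lamp, whose leakage reflects from tissue and rises towards the red, probably hiding weak porphyrin signal. Such data need a line free to slope either way. But your laser supplies no broad white spectrum, and your blanks fall as the model requires.

So yes, run the batch with the decreasing background. Keep the fluorophore amplitudes nonnegative, mark as detected the pixels that exceed their own 99.99% confidence half-widths, and start the comparison next morning.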